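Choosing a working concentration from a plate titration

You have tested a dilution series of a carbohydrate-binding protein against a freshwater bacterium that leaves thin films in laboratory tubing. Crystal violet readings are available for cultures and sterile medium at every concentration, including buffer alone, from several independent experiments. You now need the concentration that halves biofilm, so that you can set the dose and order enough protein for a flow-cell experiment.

Settle the blank before fitting a curve. Protein may stain sterile wells more heavily than it stains wells containing bacteria. If that staining rises with dose, subtracting a matched blank at each concentration can draw a convincing inhibition curve for a protein that does nothing. It is not known how widely this occurs, so examine your own titration as follows.

1. Confirm that cultures and sterile wells shared a plate and were processed alike. Average replicates, calling the protein and buffer cultures Cp and Cb, and their sterile counterparts Sp and Sb.

2. Display all four, uncorrected, against concentration. Stop and improve attachment if Cb barely rises above Sb.

3. Subtract Sb from every culture. At each dose, assess D = Cp − Cb across experiments and calculate percent staining remaining as 100 × (Cp − Sb)/(Cb − Sb).

4. Draw a separate interference curve from I = Sp − Sb.

5. Flag doses where Sp is clearly greater than Cp. There, the sterile signal cannot be the culture's background. Subtracting it and setting negatives to zero would fake complete inhibition. Unflagged doses are not thereby proven additive.

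6. Bracket each effect between D − I and D. This assumes that cultures keep somewhere between none and all of the interference, and it excludes sampling error. Matched blanks are acceptable if I is negligible or the background is demonstrably unchanged by cells.

7. Fit a half-inhibitory concentration only if the values from step 3 clearly fall through 50 percent. Extra bound dye cannot cause such a fall, although it could shift the midpoint upward. If D stays near zero, record no detectable change in staining, attach the interference curve and give no midpoint. Treat increases smaller than I as possible artefacts.

8. If the bracket is wide enough to change your dose, measure attached cells by microscopy or viable counts before ordering protein.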